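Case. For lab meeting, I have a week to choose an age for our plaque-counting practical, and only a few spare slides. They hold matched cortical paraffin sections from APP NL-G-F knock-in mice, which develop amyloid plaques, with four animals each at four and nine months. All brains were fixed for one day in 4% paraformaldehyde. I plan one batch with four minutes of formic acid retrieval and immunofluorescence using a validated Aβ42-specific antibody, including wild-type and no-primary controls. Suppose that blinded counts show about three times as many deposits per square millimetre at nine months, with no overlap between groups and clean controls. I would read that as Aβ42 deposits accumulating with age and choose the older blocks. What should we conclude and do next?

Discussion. A threefold difference with no overlap between animals is what this model would be expected to give. From general knowledge of the line, cortical deposition begins at around two months and is extensive by nine, so the proposed reading is plausible. What needs checking is whether the staining could produce that difference artificially, and whether this would alter the choice of blocks.

One possibility is that the Arctic mutation prevents antibody binding. It lies in the middle of Aβ, however, whereas Aβ42 specificity depends on the C-terminal end, and both ages carry the same sequence. Another is that older tissue contains more autofluorescent lipofuscin, which could be counted as small deposits. The clean wild-type and no-primary controls argue against that, while blinding and a single staining batch make counting bias and run differences unlikely.

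Retrieval deserves more thought, because four minutes of formic acid might expose compact and diffuse deposits unequally. Yet fixation was short and identical, and the treatment is conventional. If dense older plaques were incompletely unmasked, the age difference would be understated. If some young deposits were missed, the exact ratio could be inflated, but students using this protocol would still see more plaques in the older sections. Similarly, larger plaques are more likely to be cut by a section, so threefold more profiles need not mean exactly threefold more plaques in the tissue. The claim of accumulation survives either way.

The remaining practical worry is that plaques at nine months might merge too much to count. The supposed result already includes successful blinded counts on those sections, so there is no sign of that problem. A retrieval series or second stain would use scarce slides with little prospect of changing the decision.

It is reasonable to conclude, with good confidence, that Aβ42-immunoreactive cortical deposits accumulate between four and nine months. Choose the nine-month blocks and prepare the practical with the same staining protocol.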